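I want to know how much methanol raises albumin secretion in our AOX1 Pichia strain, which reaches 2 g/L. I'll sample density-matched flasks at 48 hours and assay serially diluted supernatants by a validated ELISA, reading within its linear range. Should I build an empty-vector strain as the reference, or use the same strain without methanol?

An uninduced reference does invite caution, since a promoter that is switched off may still give some product. For that trickle to pass as full output, however, the measurement must hit a ceiling. This is probably why a strong secretor on a colony immunoblot can look equally dark at zero and 1% methanol.

Your measurement has no such ceiling, because you dilute each sample until signal tracks concentration. Any basal secretion will register at its real size, and it belongs in the comparison you want.

Use the same strain without methanol. Correct each reading for dilution and report induced and uninduced concentrations, with their ratio if both are quantifiable.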